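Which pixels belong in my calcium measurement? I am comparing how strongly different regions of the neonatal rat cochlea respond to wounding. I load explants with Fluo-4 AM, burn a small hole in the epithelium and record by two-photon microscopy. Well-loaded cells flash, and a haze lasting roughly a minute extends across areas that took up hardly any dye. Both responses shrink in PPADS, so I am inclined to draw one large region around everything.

The haze appears where there is hardly any dye. Wounded cochlear epithelium can brighten with no indicator at all, for about a minute and in a PPADS-sensitive way, so timing and blockade cannot justify including it. This rests on limited mouse evidence, so check your rats. Wound several unloaded littermate explants, keeping age, turn, depth, power, gain and hole size identical, and test PPADS there too. Include only signals that follow loaded cells and clearly exceed unloaded tissue in both absolute fluorescence rise and reduction by the drug.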